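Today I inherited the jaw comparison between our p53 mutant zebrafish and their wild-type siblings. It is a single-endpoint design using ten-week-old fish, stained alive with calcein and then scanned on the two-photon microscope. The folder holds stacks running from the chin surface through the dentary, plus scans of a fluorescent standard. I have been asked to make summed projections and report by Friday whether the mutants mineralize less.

Before I flatten anything, I need to consider what lies above the bone. At this age, the chin has breeding tubercles, and calcein enters their dead, keratinized caps. Loss of p53 reduces tubercles, so a mutant with normal bone could give a dimmer projection. More fish would not remove that bias. A single endpoint does not protect me from shedding either, since caps can vanish in a day and take 7–14 days to stain again.

Fortunately, I have depth information. I will reslice every stack, from males and females alike, find the hollow cones at the surface, and draw that animal's boundary between skin and bone. An intensity threshold would keep bright caps. I will remove the epidermis and only then project a landmark-defined stretch of dentary, preferably without cones shading it.

My readout will be (mean bone − mean background) / mean standard. I do not know how large the cap contribution is, so I will calculate the genotype difference with and without masking, and request histology before claiming a bone defect.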